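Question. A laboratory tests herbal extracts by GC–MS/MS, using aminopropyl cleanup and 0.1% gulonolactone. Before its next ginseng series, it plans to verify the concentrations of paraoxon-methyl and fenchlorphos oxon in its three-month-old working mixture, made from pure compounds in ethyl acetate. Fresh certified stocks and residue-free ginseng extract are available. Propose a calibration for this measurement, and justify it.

Model answer. The first thing to establish is whether the sample brings anything to the instrument that clean standards would lack, because accompanying substances can lower its response. A vaccine's preservative, for example, can weaken an antibody assay's signal relative to a preservative-free reference. In herbal extracts, these two oxons can read about half their true level against solvent standards, rather than high. Gulonolactone in both does not prevent this, and may contribute while helping other analytes.

That effect requires matrix, however, and the working mixture contains none. Ordinary solvent calibration is correct. Dilute the certified stocks in ethyl acetate to bracket the expected concentrations, add the usual 0.1% gulonolactone to standards and sample, and read the results directly from the curve.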